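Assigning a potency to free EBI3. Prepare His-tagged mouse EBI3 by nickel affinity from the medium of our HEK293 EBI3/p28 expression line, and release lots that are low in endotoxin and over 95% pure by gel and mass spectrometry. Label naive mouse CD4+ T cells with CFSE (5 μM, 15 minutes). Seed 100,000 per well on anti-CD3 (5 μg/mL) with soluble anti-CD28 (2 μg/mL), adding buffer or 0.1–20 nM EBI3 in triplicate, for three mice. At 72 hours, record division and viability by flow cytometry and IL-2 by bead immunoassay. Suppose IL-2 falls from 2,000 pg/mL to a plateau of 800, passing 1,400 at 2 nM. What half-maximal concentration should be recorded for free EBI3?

No value should be recorded for free EBI3 from these data. The midpoint between 2,000 and 800 pg/mL is 1,400, so 2 nM is the apparent half-maximal concentration of this preparation only.

The source line also makes p28, which pairs with EBI3 to form IL-27, and nickel resin will capture that heterodimer through the tag on EBI3. IL-27 suppresses IL-2 production by activated CD4+ T cells at roughly tens of picomolar. The purity specification cannot exclude such amounts: just 1% heterodimer would supply about 20 pM at the observed midpoint. IL-27 could therefore account for the whole curve, and neither low endotoxin nor the buffer control distinguishes it from free EBI3.

Prepare EBI3 from cells that do not express p28 and repeat the titration. Also measure IL-27 in the existing lots with a heterodimer-specific immunoassay, and test them after p28 depletion or neutralisation, with an IL-27 standard to confirm that the block works. Assign a potency to free EBI3 only if suppression persists without IL-27 activity.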